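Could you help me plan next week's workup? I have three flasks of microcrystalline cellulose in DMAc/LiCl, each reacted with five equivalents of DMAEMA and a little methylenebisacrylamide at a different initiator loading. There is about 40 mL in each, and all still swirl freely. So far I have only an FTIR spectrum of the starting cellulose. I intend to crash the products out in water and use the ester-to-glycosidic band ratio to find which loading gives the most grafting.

Hold off on the water until you have clarified each mixture. Your crosslinker can turn free PDMAEMA into gel specks of around 30 µm. They are coarse enough to spin out now, but will be permanently embedded once the cellulose solidifies. They could supply nine-tenths of your ester signal and decide your ranking.

On the first day, reserve a little from each flask. Make another 10 mL up to 50 mL with dry DMAc/LiCl (about 6.6 wt% salt), centrifuge for 10 minutes near 1,450 × g, and filter the liquid through a 10–16 µm frit. Then add the filtrate to about 500 mL of deionized water.

Give the precipitates, pellets and reserved portions about five days in separate water baths, changed every second day. Dry them under vacuum to constant weight.

Rank the loadings by I(1724)/I(897) of the clarified material, and record pellet weights alongside. The reserved portions will tell you how much the gel mattered. Be cautious if a pellet shows cellulose at 897 cm⁻¹, and treat your ranking as relative, because trapped chains can still contribute.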